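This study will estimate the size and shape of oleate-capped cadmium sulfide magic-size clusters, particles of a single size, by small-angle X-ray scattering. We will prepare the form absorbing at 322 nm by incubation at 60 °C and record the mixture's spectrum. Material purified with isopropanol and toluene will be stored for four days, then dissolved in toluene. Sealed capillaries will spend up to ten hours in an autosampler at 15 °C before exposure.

The usual analysis would fit one particle shape and label it from the mixture's spectrum, which assumes that nothing changes in between. For these clusters, the planned purification sometimes produces ordinary quantum dots, and larger particles contribute disproportionately to small-angle scattering. In toluene at 15 °C, the 322 nm form also reverts to a second structure absorbing at 311 nm, with a half-life between under an hour and days. Results are mixed across laboratories, so we will test our own batches as follows.

1. We will retain the mixture's absorption spectrum as the reference.

2. We will combine about 160 mg of mixture with 3 mL of isopropanol and 1 mL of toluene, centrifuge, and vacuum-dry the solid promptly. A portion will be redissolved and read immediately. Passing requires a peak still at 322 nm, about 10 nm wide, without added absorption at longer wavelengths.

3. If added absorption suggests dots, we will try faster drying or an aprotic precipitant, neither of which is a proven cure, and repeat the comparison. Our fallback is a synthesis adapted to phenylacetic acid, which yields powder without notable dots. That material would face the same tests and be reported under its own coating.

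4. We will rehearse the entire wait before booking the instrument, since the autosampler is a particular threat. Powder, which can also switch, will be stored for four days and read on dissolving. The solution will then spend ten hours at 15 °C and be read again. Both readings must preserve the ratio of absorbance at 311 nm to that at 322 nm and show no dots.

5. If the ratio moves at any stage, we will exclude moisture and alcohol, try immediate loading or a warmer holder, and rehearse again.

6. We will recover each exposed sample and record its spectrum without delay. Only curves from samples that passed beforehand and still match the reference will enter the fit.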